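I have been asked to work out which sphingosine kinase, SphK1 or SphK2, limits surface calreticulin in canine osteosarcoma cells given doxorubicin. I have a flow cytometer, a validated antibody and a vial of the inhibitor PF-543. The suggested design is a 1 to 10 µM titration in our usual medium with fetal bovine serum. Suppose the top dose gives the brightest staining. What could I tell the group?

I could say that the drug enhances staining, but I couldn't name an enzyme. PF-543 blocks SphK1 at nanomolar concentrations and SphK2 as well at micromolar ones, so this titration skips the informative dose.

Human DLD-1 colorectal cells in lipid-stripped serum expose about 40% more calreticulin in response to ABT-263 and AZD-5991 when just 100 nM is added, which probably reflects SphK1 alone. I can't assume that for dog cells and doxorubicin, or assume the stripping is essential. But if such an effect exists here, I'd never see it.

So I'll plate for a day, rinse, and move the cells into 5% ordinary or stripped serum from a single lot, with doxorubicin tuned to a matching, submaximal response. Each medium gets vehicle, 100 nM and a 5 µM positive control for 20–24 hours, with and without doxorubicin. My readout is doxorubicin plus inhibitor divided by doxorubicin alone, within each medium.

If the low dose fails in both, I'll check the control and confirm that SphK1 is inhibited. Otherwise I'll knock down each kinase, in ordinary serum if that worked, and pick the one whose loss copies the drug and leaves it little to add.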